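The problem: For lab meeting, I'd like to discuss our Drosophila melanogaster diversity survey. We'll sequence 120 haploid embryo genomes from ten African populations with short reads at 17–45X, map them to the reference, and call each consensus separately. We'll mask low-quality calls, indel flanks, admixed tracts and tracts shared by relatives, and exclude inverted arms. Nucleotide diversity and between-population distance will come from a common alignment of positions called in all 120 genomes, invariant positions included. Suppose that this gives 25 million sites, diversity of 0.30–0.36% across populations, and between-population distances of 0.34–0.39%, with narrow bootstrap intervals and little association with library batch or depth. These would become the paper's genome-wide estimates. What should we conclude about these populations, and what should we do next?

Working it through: Taken at face value, your numbers describe similarly diverse populations with modest differentiation, since distances between them barely exceed diversity within them. But from general knowledge of this species, I would expect sub-Saharan diversity nearer 0.6–0.8%. Something could be halving every estimate.

Relatives and cosmopolitan admixture could lower diversity, but you mask both. Haploid embryos remove the problem of missed heterozygotes, and random sequencing errors would generally raise the values. Poor libraries are also an unlikely explanation, given the weak association with batch and depth.

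The common alignment is harder to dismiss. Its 25 million sites are about a fifth of the euchromatic genome, and a position is lost if just one of 120 genomes fails there. Failure is not random, because divergent haplotypes map less well and indel flanks tend to be rich in substitutions. The most variable regions therefore have the most chances to be removed from everyone, leaving conserved sequence overrepresented. Your tract and arm exclusions may further skew which regions remain. Including invariant positions does not repair that selection.

Would your checks distinguish this from truly low diversity? Every genome is scored on the same surviving sites, so all would share the bias, with little relation to their own depth or batch. The bootstrap only resamples those survivors. Low, similar, precise estimates are what either explanation predicts.

Your existing calls can separate them. Keep the individual masks, but calculate each pair's differences over all sites called in that pair, and plot the results against the number of genomes called per site, within chromosome arms. A representative common alignment would give a roughly flat curve. I expect diversity and distance to rise substantially as incompletely called sites enter, although even pairwise estimates can miss the most divergent sequence.

I think it very likely that these figures underestimate genome-wide diversity. Modest differentiation may well survive, but the absolute values and population ranking are not established. Report them only as describing the universally callable subset, and base the paper's estimates on the pairwise reanalysis.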